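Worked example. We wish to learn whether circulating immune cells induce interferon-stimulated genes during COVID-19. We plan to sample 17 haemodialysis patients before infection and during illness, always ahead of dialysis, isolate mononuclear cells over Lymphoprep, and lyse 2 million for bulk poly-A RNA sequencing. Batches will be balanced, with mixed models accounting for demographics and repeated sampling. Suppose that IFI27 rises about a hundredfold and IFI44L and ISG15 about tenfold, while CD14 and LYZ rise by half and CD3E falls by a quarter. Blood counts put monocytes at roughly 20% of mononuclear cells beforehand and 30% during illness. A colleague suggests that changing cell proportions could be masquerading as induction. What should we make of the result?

Your colleague's concern is reasonable, because bulk RNA averages over cell types, but we can put a size on it. Moving from 20% to 30% monocytes raises a transcript made only by monocytes about 1.5-fold if expression per cell stays constant. Your CD14 and LYZ results match that. The remaining cells fall from 80% to 70%, and a little preferential T-cell loss would explain CD3E. Even after allowing for the full monocyte effect, IFI44L and ISG15 rise about sevenfold and IFI27 nearly seventyfold.

A population hidden within those counts could also contribute, such as low-density neutrophils that stay at the Lymphoprep interface during illness. However, newcomers supplying 5% of the RNA would need roughly 200 times the baseline average expression to produce a tenfold rise, and 2,000 times for IFI27. Such levels would themselves point to interferon stimulation.

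You should read this as real induction of interferon-stimulated genes in circulating mononuclear cells, with composition making a small contribution. Adding monocyte fraction to the model is sensible, mainly for genes changing twofold or less. You would only need sorted cells or single-cell sequencing to establish which cell types respond most.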